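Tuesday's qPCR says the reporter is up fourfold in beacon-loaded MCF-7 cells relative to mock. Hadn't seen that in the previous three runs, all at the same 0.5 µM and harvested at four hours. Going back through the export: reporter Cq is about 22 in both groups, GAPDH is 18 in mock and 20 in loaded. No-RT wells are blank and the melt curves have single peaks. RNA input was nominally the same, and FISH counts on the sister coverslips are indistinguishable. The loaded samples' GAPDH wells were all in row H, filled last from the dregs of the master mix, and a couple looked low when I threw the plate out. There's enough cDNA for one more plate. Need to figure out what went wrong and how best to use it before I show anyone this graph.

The fourfold is almost certainly short GAPDH reactions in row H, from underfilling or edge evaporation. Two cycles explains the whole effect, and reporter Cq, FISH and three earlier runs all say nothing changed.

1. I'll rerun both groups from the same cDNA for reporter, GAPDH and a second reference such as RPLP0, in triplicate with no-template controls.
2. I'll make 15% extra master mix, intersperse groups in interior wells, then seal, spin and check volumes.
3. If GAPDH returns to 18, it was the plate. If both references run late, I'll check RNA input and reverse transcription. If only GAPDH does, I'll validate other references on fresh samples.

If cDNA is tight, I'll dilute everything equally. The graph stays unshown, and Tuesday's run gets logged as a suspected loading failure.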